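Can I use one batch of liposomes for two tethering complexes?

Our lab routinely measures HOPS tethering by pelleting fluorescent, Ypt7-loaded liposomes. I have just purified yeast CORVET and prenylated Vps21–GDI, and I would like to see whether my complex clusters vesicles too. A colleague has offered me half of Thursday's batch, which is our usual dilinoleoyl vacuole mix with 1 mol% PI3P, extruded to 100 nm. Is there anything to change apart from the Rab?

**Best answer**

Yes, make your own batch with 10 mol% PI3P. HOPS tolerates varied membranes as long as they carry its Rab, but CORVET depends on the lipids as well. Your colleague's liposomes have about a tenth of the PI3P it needs for efficient tethering, so good protein could look dead.

Take the extra PI3P out of the PC. In mol%, mix 37.6 PC, 18 PE, 4.4 PS and 2 PA (all dilinoleoyl), plus 18 soy PI, 10 long-chain PI3P, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Keep every component, because high PI3P will not rescue plain dilinoleoyl PC/PE or a palmitoyl-oleoyl version.

Load one Vps21 per 1,000 lipids with GTP, then incubate 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C. Spin for 5 minutes at 2,500 × g and compare the fluorescence lost from the supernatant with buffer-only and Rab-free controls.

Ten percent is a working level based on limited evidence. If you have lipid to spare, titrate at least that high under your own conditions.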